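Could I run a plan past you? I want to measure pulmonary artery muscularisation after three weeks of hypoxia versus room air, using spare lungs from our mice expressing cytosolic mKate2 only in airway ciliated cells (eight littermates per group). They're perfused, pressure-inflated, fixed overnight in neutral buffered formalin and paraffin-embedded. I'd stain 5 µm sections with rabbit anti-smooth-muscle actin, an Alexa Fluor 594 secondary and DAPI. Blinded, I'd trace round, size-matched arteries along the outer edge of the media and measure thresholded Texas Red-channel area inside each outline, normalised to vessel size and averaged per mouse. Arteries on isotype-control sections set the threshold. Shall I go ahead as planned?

The first thing to settle is your reporter, since mKate2 and Alexa Fluor 594 would both appear through a Texas Red filter. Formalin, dehydration and hot wax usually weaken fluorescent proteins considerably, though I wouldn't rely on complete loss. What matters more is location. Your mKate2 sits inside ciliated cells lining the airways, and you are measuring within the outer edge of the arterial media. Even where an artery runs beside a bronchiole, adventitia and airway wall separate the two, and a 5 µm section leaves little opportunity for overlap. The same outline excludes airway smooth muscle, which your antibody will also stain.

Hypoxia changes the blood as well as the vessel wall. After three weeks those mice will have a higher haematocrit, and fixed red cells autofluoresce, which could inflate their scores because your outline includes the lumen. However, you have perfused the lungs, so few cells should remain, and actin staining is normally much brighter than that background. Elastic laminae also fluoresce and may thicken with remodelling, but they are weaker in red than in green, and setting the threshold on isotype-control arteries accounts for background in the relevant structure.

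I also wondered whether the hypoxic arteries could look more muscular simply because they were constricted or cut differently. Pressure inflation standardises the stretch from surrounding lung, choosing round profiles limits oblique cuts, and size matching with normalisation handles most of the remaining geometry. Some residual tone may contribute, but it is unlikely to rival the substantial muscle growth expected in small arteries after this exposure.

That leaves sensitivity. Eight littermates per group is a reasonable number for such a pronounced response, and averaging per mouse gives you the correct unit of replication, while blinding protects the tracing.

Yes, go ahead as planned. I am confident that these spare lungs and this staining scheme will give you a fair measure of muscularisation.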